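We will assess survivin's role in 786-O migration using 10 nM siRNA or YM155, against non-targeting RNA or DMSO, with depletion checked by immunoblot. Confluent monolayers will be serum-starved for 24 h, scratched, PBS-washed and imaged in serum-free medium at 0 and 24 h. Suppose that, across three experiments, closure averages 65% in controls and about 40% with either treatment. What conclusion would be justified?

Closure falls by 25 percentage points, or nearly 40% of the control value. For an illustrative 500 µm scratch, each edge would advance about 160 µm in controls and 100 µm after treatment.

Because survivin is needed for mitosis, reduced division could contribute to that difference. To explain it entirely, however, division would have to supply nearly two fifths of control closure and be abolished by treatment. These cultures are confluent, starved for 24 h and kept without serum throughout. Although 786-O cells may not arrest completely, residual cycling should be slow, and divisions behind the edge do not translate directly into covered area. A modest contribution is plausible, but a complete explanation is unlikely.

Cell death is another possibility, since survivin loss can sensitize starved cells to apoptosis. Enough death to cause this deficit would probably show as rounding, detachment or thinning of the sheet in the 24 h images. Those images should be inspected, but nothing described indicates such losses.

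YM155 also has effects beyond survivin suppression, including DNA damage, so it would be weak evidence alone. The siRNA has different potential off-target effects, and similar results from both, each against its own control, make the shared target the more economical explanation.

Provided the immunoblots confirm depletion and the monolayers remain intact, the justified conclusion is that survivin supports 786-O migration under serum-free conditions, with its depletion reducing closure by roughly 40% in relative terms. Substantial movement persists, and the experiment does not establish a direct action on the motility machinery or a role in invasion or metastasis.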